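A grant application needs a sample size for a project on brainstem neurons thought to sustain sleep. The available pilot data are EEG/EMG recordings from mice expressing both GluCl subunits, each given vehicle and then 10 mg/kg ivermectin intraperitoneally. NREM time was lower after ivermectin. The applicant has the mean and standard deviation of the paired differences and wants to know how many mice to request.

Each pilot difference equals silencing plus drug effect plus noise. Because 10 mg/kg ivermectin alone can increase waking and reduce NREM and REM sleep, that mean cannot size the project.

Mice expressing only β experience just the drug effect, so silencing is S = Δ(two-subunit) − Δ(β-only), where Δ means ivermectin minus vehicle.

Repeat the pilot with both groups, starting at 5 mg/kg, since 2.5 may be ineffective. This window is provisional, so verify silencing and undisturbed control sleep. For 80% power at two-sided 5% significance, request roughly 16σ²/S² mice per group, where σ is the within-group standard deviation of Δ.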